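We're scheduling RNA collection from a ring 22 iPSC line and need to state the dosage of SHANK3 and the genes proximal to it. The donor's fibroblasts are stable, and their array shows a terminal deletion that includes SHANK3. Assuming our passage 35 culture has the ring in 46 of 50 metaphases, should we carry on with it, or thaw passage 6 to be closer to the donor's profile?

What stands out is that your only dosage measurement comes from fibroblasts, so neither passage has been verified. Ring 22 can persist in most metaphases for dozens of passages, alongside cells that have lost it. But keeping a ring does not establish its content: ring-bearing iPSCs can pick up losses and gains that banding understates. Thawing offers no guarantee either, because early passages can already be altered.

Set aside part of the passage 35 RNA harvest for DNA and run a 4 × 180K CGH + SNP array. Compare all of chromosome 22 with the donor profile, with your 50 metaphases alongside. The SNP probes help detect isodisomy, where a duplicate of the normal homologue replaces the ring. Look over the other chromosomes too.

If the profiles match, continue with the donor's breakpoint. If they differ, try relabelling first, using mean copies = 2 × 2^L, where L is the calibrated log2 ratio against a two-copy reference. Thaw passage 6 only if the altered dosage defeats your experiment, and verify it before use.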